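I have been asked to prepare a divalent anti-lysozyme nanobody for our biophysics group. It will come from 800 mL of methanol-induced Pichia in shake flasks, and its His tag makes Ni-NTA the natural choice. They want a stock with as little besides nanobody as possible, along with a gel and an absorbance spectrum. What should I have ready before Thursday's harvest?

Normally I would wash with imidazole, elute and trust a clean lane, but that only excludes other proteins. A Pichia nanobody can pass that test while still yellow with pigment, which would put a broad hump near 400 nm in their spectrum. Reaching for 1 M NaCl or Triton X-100 would waste my afternoon, since neither shifts it in practice.

What I need is LDAO, lauryldimethylamine N-oxide, which clears the color while the nanobody stays on the resin. My base buffer will be 20 mM Tris, 150 mM NaCl, pH 8.0. After 20 column volumes with 20 mM imidazole, I'll apply 20 with 1% LDAO, follow with 30 of base buffer, and elute in 300 mM imidazole. I shouldn't notice any loss of protein.

I'll check 350–500 nm against elution buffer and test lysozyme binding, since retained binding has been shown for just one such fusion. Leftover LDAO is an unknown, so I'll measure it if their instruments are sensitive to detergent. I'm ordering it today and writing the wash into Thursday's protocol.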